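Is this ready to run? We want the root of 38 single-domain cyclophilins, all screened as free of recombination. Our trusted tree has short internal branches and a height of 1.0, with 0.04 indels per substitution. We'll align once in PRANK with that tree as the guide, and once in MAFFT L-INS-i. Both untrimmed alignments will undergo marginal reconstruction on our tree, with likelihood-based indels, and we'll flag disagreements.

Reviewers often ask whether one tree can describe the whole protein, and your recombination screen covers that.

I did pause over supplying a known tree when only the deepest node matters. Correct guidance can lift most of a heuristic's results and still depress one. In simulated families as difficult as yours, root reconstructions can suffer in exactly this way, for reasons nobody has pinned down.

But that penalty depends on the program. It appears when the tree guides PAGAN or Clustal Omega, and you use neither. Yours goes to PRANK, where it helps all the way to the root, so withholding it would cost you accuracy. Your other aligner, L-INS-i, is among the best for deep ancestors.

Go ahead as written, with the trusted tree guiding PRANK and serving for both reconstructions.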